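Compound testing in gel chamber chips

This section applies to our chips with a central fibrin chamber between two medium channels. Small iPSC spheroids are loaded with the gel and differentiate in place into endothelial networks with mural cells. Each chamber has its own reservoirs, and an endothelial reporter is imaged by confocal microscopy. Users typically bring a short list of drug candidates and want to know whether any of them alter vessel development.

1. Assign every candidate to two media. Use serum-free basal medium for one set of chambers, and add 50 ng/mL VEGF and 20 ng/mL FGF2 for the other. The factors favor outward sprouting over assembly inside spheroids while changing the final amount of network little. A drug can nevertheless eliminate vessels in one medium and spare them in the other. Choosing either alone can lose hits, and titration may reveal no half-maximal dose.

2. Qualify the line and chip first. The evidence for this approach is limited to a few compounds in one line and does not validate chips. Confirm that both media yield networks and that supplements increase early sprouting. If basal cultures fail, use the lowest supplementation that supports them.

3. Induce with 6 µM CHIR99021 on days 0–2, then wash it out, because continued exposure blocks endothelial differentiation. Keep 5 µg/mL aprotinin in the medium to preserve the fibrin.

4. Treat on days 2–12, refreshing at least every three days. Run both media in the same chip holder, each with vehicle chambers, so that handling differences do not mimic medium effects.

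5. Pilot two controls. Continued CHIR99021 should inhibit in both media. DAPT at 20 µM checks medium dependence, since it should leave rounded cells with supplements but thin, short vessels of normal total area without them.

6. Image near day 6 and on days 12–14, because the difference in sprouting shows early. Record vessel area, branch count and mean length, and estimate diameter as area/(count × mean length). Score sheets, rounded cells and absent endothelium separately, since fluorescence alone does not establish that vessels formed.

7. Compare each drug with vehicle in the matching medium, using thresholds from that medium's control variability. Accept hits from either, since averaging can dilute a real effect. Before calling a hit medium-dependent, test the drug-by-medium interaction across independent differentiations.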